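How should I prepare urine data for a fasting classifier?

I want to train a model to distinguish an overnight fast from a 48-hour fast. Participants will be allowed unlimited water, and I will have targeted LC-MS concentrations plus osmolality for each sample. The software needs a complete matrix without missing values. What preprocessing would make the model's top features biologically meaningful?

Most people would fill the gaps with a small constant and divide everything by osmolality. That turns each filled value into a multiple of 1/osmolality, as it does any reading that ignores dilution. Halve the osmolality and the feature doubles. If your fasting groups differ in osmolality, the model can learn that difference under a metabolite's name.

Check the undivided data first. Compare the groups' measured osmolalities, and look at weak peaks in the wateriest samples. Analytes can become unquantifiable there, probably from signals dropping toward background. Plot log concentration against log osmolality, pooled and per group. You want a slope around one, and should flag narrow, flat bands.

For a fasting cohort, run a dilution series of pooled urine with water blanks before deleting features. Something that dilutes normally but stays flat in participants may be rising with the fast, so review its raw values.

Try dropping broadly unreliable features and narrow ones unrelated to osmolality. Keeping occasional values below 10:1 signal to noise as measured is an option. Then divide the survivors and train on those.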